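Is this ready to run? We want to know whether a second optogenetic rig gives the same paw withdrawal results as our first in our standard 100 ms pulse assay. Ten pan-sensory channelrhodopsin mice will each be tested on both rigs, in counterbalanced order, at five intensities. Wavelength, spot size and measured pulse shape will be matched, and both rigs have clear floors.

You are judging sameness from a single stimulus shape, which can mislead when the groups differ in the cells being driven. Nociceptor-targeted and pan-sensory mice, for example, look fairly alike under pulses but diverge in latency and consistency under slow ramps, possibly because touch fibers then inhibit nociceptive signaling.

For that to spoil a comparison, there must be two sensory populations whose difference could be hidden. You have the same animals on both sides, receiving the same waveform, so there is no such difference to uncover.

Go ahead with pulses. Start at low intensity, give five pulses at each level, and leave about two minutes between trials. Then compare thresholds and latencies between rigs, pairing each mouse with itself.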